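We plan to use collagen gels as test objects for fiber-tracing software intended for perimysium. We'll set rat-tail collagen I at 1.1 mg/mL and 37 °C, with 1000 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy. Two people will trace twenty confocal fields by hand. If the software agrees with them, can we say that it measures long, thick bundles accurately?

Your claim depends on a test object whose dimensions emerge as it assembles. Polymers that fill the surrounding space influence that process, but the share they fill doesn't fully specify their effect, because chain length also changes how easily molecules move.

With PEG that large, expect short, kidney-like microfibers. Agreement would validate the software on those alone. It might still chop a long bundle into pieces or count a wide one twice, and you would have approved it unawares.

At 100% occupancy it is the much smaller 8 kDa PEG that produces perimysium-like bundles. Fibers lose length and width as the PEG gets larger, possibly because viscosity impedes assembly, and are finest with no crowder. Setting gels at 4 °C won't get you as far.

Add gels made from equal volumes of neutralized 2.25 mg/mL collagen and roughly 400 mg/mL 8 kDa PEG in PBS, set for an hour at 37 °C and washed twice. Use fields large enough to contain whole bundles, and confirm by hand that your test set includes widths above 1 µm and lengths above 60 µm.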